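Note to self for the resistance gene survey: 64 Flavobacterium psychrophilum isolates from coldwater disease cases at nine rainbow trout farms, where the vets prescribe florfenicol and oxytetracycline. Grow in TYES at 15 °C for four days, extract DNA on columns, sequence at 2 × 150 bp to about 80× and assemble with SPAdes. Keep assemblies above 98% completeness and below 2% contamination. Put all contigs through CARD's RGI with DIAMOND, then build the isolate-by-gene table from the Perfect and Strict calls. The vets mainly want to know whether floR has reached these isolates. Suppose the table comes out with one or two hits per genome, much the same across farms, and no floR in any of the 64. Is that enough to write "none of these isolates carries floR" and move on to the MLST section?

A uniform table with one or two hits could simply show intrinsic genes in a fairly clonal pathogen. Florfenicol use does not mean floR must have arrived, so the negative is believable. I still need to ask where a real copy could have disappeared.

Prolonged passage without drug can lose a plasmid, while too little growth gives poor DNA. Four days at 15 °C is an ordinary culture for this slow organism, and wholesale loss across isolates seems unlikely. Columns generally recover plasmid DNA along with the chromosome, and 80× is ample. Completeness scores say little about accessory genes, and repeats around mobile genes break assemblies, but a gene of roughly 1.2 kb should usually survive on a short contig, and I am searching all contigs. The contamination filter could discard an interesting isolate, but not if all 64 reach the table.

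That leaves the calling threshold. Set very low, it would admit many ordinary transporters, since FloR belongs to the large major facilitator superfamily. Set very high, it would recognise only near copies of the reference. Perfect and Strict sit towards that second end, requiring an exact match or a score above a curated cutoff. They should catch an intact, familiar floR. However, CARD leans towards clinically studied bacteria, and Flavobacterium is far from the Proteobacteria in which floR is best known. A divergent variant, or a copy split between contigs, could score as Loose and never enter my table. The one or two other hits would show that RGI ran, without showing that it could detect such a copy. I have no evidence that one is there, but this is the vets' main question and the gap is cheap to close.

So I would not write the sentence from that table alone. I will first run a permissive translated search of each isolate's reads against FloR proteins, including variants from Flavobacteriales, which bypasses both the cutoff and the assembly. I will judge any hits by identity, coverage across the gene and whether they group with FloR or with ordinary transporters. If nothing convincing appears, I can write with high confidence that "floR was not detected in any of the 64 isolates" and move on to MLST.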